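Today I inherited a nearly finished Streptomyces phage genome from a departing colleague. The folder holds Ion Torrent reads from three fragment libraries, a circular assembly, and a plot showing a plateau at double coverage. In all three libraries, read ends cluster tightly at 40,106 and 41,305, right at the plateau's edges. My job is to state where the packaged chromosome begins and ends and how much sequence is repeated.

I am tempted to write 1,200 bp and finish. Yet all I have located is the ends of sequenced fragments. If this preparation loses terminal DNA, the plateau shrinks along with the clusters, and three similar libraries can repeat the mistake three times.

So my draft will say that the repeat is likely at least 1,200 bp, with approximate ends that could each lie some 75 bp further out. Support for that distance is slim and the mechanism is unexplained. I cannot just pad the coordinates.

I need a measurement that bypasses the library. I will order a primer near 40,306 pointing left and another near 41,105 pointing right, then have virion DNA Sanger-sequenced directly, well beyond each cluster. One repeat copy will run out while the other carries on, so I expect the signal to halve at an untemplated A. I will take the base just before it as the terminus.

Even if the first trace matches perfectly, I still need the second. Only then will I calculate right minus left plus one.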